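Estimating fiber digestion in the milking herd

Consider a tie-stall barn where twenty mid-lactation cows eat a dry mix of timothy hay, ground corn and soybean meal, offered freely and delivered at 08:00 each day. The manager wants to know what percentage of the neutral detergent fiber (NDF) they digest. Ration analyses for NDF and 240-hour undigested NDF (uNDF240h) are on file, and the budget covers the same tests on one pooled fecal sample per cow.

Plan collections by the hours elapsed since feed delivery. On such a ration, fecal uNDF240h follows a daily rhythm, with a trough at 0–4 hours and a crest near 12. Since it fluctuates proportionally more than NDF, a convenient mid-morning round tends to understate digestibility and an evening round to overstate it, by roughly one to three percentage points. Repetition at the same hour preserves the error.

In this barn, proceed as follows:

1. Sample each cow at 16:00, which is hour 8, for three days. Alternatively, sample at both 20:00 and the following 08:00.
2. Dry the samples and combine equal dry weights by cow.
3. With concentrations on a dry basis, calculate digestibility (%) = 100 × [1 − (ration uNDF240h / fecal uNDF240h) × (fecal NDF / ration NDF)].

These times are provisional, as the evidence is sparse. Pooling samples taken every 2–3 hours through day and night offers more assurance and a check on the shortcut. With silage, evening or repeated feeding, bunk competition or early lactation, map the daily curve before choosing an hour.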